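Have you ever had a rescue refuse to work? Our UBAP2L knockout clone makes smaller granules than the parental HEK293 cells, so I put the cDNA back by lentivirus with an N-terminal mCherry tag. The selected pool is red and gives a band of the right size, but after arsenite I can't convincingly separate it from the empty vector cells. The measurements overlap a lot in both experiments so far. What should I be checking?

My first suspect is the spread of expression in your pool. A red population with the right band can contain cells with far too little UBAP2L and others with far too much, and excess can itself alter granules. Reanalyze your existing images by plotting granule size against mCherry intensity per cell, using an independent marker such as G3BP1 to segment. Then blot beside parental cells with a UBAP2L antibody. If only a certain expression range rescues, sort for it or use a weaker or inducible promoter.

Next, check how much room there is to see rescue. Run parental, knockout, empty vector and rescue cells together at matched density. If parental and empty vector cells also overlap heavily, the assay is the limitation. Try 100, 250 and 500 µM arsenite for 30 and 60 minutes, and use the condition that best separates them. Compare medians across three or four independent experiments, since single-cell distributions can overlap despite a real shift.

The third possibility is that the small granules are partly a quirk of this clone. UBAP2L loss is known to impair granule assembly, so your phenotype is plausible, but HEK293 clones vary considerably. Knocking it down in parental cells, or testing a second clone or fresh knockout pool, will tell you whether the effect follows the gene.

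Finally, consider the construct. See whether the fusion enters granules, sequence the insert, and check the isoform, as UBAP2L variants differ at the C terminus. The tag also sits near the N-terminal UBA domain and could interfere. Untagged UBAP2L with an IRES-driven fluorescent marker is the cleanest alternative. If your clone still expresses Cas9 and the guide, make the cDNA guide-resistant.

I would do the reanalysis and the four-way comparison before recloning. If untagged protein at endogenous levels still fails and independent knockouts look normal, stop relying on this clone.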